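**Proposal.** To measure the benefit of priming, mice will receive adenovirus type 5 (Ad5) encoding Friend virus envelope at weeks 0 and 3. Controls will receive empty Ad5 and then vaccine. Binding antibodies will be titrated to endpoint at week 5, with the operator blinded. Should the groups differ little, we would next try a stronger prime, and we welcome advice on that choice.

**Review.** Assay saturation is the familiar explanation for similar readings, but endpoint titration removes it.

My concern is that the controls are themselves immunized against part of the later treatment. Such memory can shift the response to that treatment, moving the baseline from which benefit is measured.

Prior Ad5 usually suppresses antibody and CD8 responses to encoded antigens, which flatters a prime. Friend virus antigens are an unexplained exception: binding antibodies can rise instead. Your controls could therefore be elevated, and a useful prime dismissed. The evidence is thin and laboratories disagree, so the direction needs measuring here.

Empty vector is not a neutral comparator. Before raising the dose, add a buffer-then-vaccine arm, matched for route and timing, and make it the primary comparator. Estimate empty-first minus buffer-first on mean log titers, with a two-sided confidence interval. If both original groups outperform the new arm, vector exposure may explain much of the benefit. Repeat that contrast separately for T cells and viral load before claiming anything about either.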